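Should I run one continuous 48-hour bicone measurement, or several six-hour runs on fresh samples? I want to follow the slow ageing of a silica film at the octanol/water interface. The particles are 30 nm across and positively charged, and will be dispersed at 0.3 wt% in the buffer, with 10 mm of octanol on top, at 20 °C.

A long run raises the question of whether material could collect beside the film and be measured with it. Selenite clinging to algae gets counted as cell contents in much that way.

For a bicone, the danger is sediment. Silica dispersed in octanol can rain onto the interface and keep the modulus climbing, probably because dissolved water makes it aggregate. But that requires a supply of particles overhead. Yours are in the lower liquid and are denser than it, so any aggregates will sink away from the interface.

Take the continuous run, since six-hour samples cannot show late ageing. Use a small strain within the linear range, and record all 48 hours as usual.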